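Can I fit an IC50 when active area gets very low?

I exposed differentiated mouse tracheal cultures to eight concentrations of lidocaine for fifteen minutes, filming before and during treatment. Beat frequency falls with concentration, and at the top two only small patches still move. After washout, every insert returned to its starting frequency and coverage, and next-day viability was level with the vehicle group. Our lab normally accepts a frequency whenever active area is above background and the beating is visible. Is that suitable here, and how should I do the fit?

Yes, your lab's rule suits these data. It breaks down when part of a dose series destroys the epithelium. Dead cultures can still produce enough pixel fluctuation to pass an area threshold and yield a believable frequency, which is why survival needs evidence from outside the video. You already have that evidence in the normal next-day viability, and the recovery after washout agrees with it. Your shrinking patches reflect reversible inhibition in living tissue.

Start by confirming the background level. Film a fixed culture with the same optics and settings, and see how much active area the software assigns to it.

Next, keep a field's frequency if its area exceeds that level and playback shows cilia beating. Otherwise enter "not quantifiable". Do not enter zero hertz, since you have not measured a rate. Keep all the area values, including the tiny ones, because they are part of the drug's effect.

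Then average the fields within each insert and divide by that insert's pretreatment value. Divide this ratio by the mean ratio for vehicle inserts from the same preparation, and multiply by 100. That corrects for changes caused by handling and time.

Now fit frequency and area separately with Y = bottom + (top − bottom)/(1 + (concentration/IC50)^slope). Use independent culture preparations as your replicates, look over the residuals, and give confidence intervals. If frequency becomes unmeasurable before its curve flattens, its IC50 may be poorly determined. In that case, report the last concentration with no effect and the first with an effect.

Finally, present the two plots together. At your highest concentrations, frequency describes only the cilia that are still moving, while area shows how much of the surface has stopped. No insert needs to be excluded for toxicity.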